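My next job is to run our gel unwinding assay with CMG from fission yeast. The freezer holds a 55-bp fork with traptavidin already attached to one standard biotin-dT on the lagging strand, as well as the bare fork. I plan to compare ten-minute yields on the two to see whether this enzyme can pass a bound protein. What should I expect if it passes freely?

An endpoint yield reflects loading as well as movement, so even free passage might give less product. Pre-bound traptavidin can halve unwinding by fly and budding yeast CMG by interfering at loading. For my enzyme, that is a risk of unknown size.

I'll load CMG on bare fork with ATPγS, saturate with traptavidin, then add ATP plus free biotin. I'll verify that the bound fraction matches a reaction without biotin and that duplex alone retains traptavidin. Running both freezer stocks alongside, I'll judge passage from the reaction where CMG went first.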